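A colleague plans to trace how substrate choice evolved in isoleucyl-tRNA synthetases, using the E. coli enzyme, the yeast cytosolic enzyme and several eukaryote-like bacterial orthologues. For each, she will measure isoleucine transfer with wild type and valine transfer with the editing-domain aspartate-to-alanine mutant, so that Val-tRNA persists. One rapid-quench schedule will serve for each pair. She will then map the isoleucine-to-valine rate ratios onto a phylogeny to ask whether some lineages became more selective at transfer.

The ratios need redesigning, because each changes the protein and the amino acid together. This substitution can do more than disable editing. It slows steady-state isoleucine charging three- to fourfold in the yeast enzyme, in a eukaryote-like bacterial enzyme and, by report, in E. coli IleRS. In that eukaryote-like enzyme, transfer also drops about 3.5-fold, whereas E. coli transfer is said to be unaffected. Yet the eukaryote-like mutant transfers valine and isoleucine at similar rates. Her calculation would credit it with severalfold selectivity, and the tree could end up mapping sensitivity to the mutation.

The essential repair is to add an isoleucine measurement for every mutant. For each orthologue, she should proceed as follows.

1. Make the adenylate by incubating 20–30 μM enzyme with 8 mM ATP, 0.008 units/μl inorganic pyrophosphatase and 5 mM isoleucine for 5 min at 30 °C.

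2. React wild type and mutant side by side with limiting labelled tRNA from a single preparation. Fit each quench series to one exponential.

3. Double the mutant concentration, and keep increasing it until the rate levels off.

4. Retain the schedule wherever the two proteins agree. Where the saturated mutant lags, sample for longer, initially scaling the times by the wild-type-to-mutant rate ratio and looking for a plateau.

5. Repeat the mutant reaction with 16 mM valine replacing isoleucine, and divide its isoleucine constant by its valine constant.

Steady-state assays offer no shortcut for the untested orthologues. A step other than transfer limits wild-type turnover, and a preparation containing less active enzyme could also charge slowly. If a mutant transfers normally but turns over poorly, she should titrate its active sites before interpreting the difference.

The project should go ahead with only within-mutant ratios on the tree, presented as the basis for inferring each native enzyme's specificity.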